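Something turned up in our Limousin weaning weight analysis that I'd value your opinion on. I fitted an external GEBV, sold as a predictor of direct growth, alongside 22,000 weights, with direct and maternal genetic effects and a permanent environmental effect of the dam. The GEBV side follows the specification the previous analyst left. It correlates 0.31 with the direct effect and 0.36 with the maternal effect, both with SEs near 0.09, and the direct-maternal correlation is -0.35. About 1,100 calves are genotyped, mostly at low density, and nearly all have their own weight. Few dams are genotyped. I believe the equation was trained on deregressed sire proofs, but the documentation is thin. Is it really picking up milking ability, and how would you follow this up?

It might be, but I'd suspect the inherited specification first. A purely direct predictor should correlate about -0.11 with the maternal effect (0.31 times -0.35), so 0.36 is surprising. With few dams genotyped, however, that estimate rests on indirect pedigree links and can absorb covariance that belongs elsewhere.

I would follow up in this order:

- Read the GEBV side of the model. It should have a mean, a direct genetic effect, an estimated residual variance and, since your calves have both records, an estimated residual covariance with weight. Imputation and pedigree errors can leave a GEBV well short of fully heritable, and fixing those residual terms at zero forces the noise into the genetic estimates. Whether that explains your 0.36 is uncertain, so compare fixed and free fits. Remove any maternal or dam environmental terms on that side, and keep its covariances with both genetic effects on weight free. Use the free fit unless the GEBV residual converges to zero. If GEBV heritability is clearly below one, check parentage, sample identity and imputation.
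- Test the partition by fixing the direct-maternal correlation at 0, -0.2 and -0.4, and by adding a sire by herd-year effect. If the 0.36 moves substantially, don't interpret it biologically.
- Ask the supplier which proofs were used and whether your herds contributed. Proofs combining growth and milk would give a real maternal signal, while overlapping records would compromise the validation.

If the result survives, genotype a few hundred dams with several weaned calves each. Regress calf weight on both dam and calf GEBV, allowing for contemporary group and repeated dams. A positive dam coefficient would be good evidence of maternal ability, though not specifically milk. Start with mothers of the calves already genotyped, and meanwhile avoid using the GEBV to select for milk.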